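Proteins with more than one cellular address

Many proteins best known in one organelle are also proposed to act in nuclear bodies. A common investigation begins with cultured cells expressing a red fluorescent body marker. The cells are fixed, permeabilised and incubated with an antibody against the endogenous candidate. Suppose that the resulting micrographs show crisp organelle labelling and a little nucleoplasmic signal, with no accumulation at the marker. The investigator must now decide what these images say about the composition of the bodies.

Such images are interpretable only after the same antibody has been tested on bodies known to contain its target. An antibody can label mitochondria, nucleoplasm and even cytoplasmic aggregates while leaving target-rich nuclear puncta invisible. Restricted penetration and masked epitopes are both possible explanations. Staining the marker's tag addresses only the first and can therefore give false reassurance.

Begin by fusing GFP to the candidate, retaining the epitopes. Remove any signal that directs it away from the nucleus. A protein with an intact mitochondrial targeting sequence, for example, may never reach the structures under test.

In the initial experiment, include cells expressing the fusion alone and cells expressing it with the marker, in addition to the usual controls. Give every sample the same anti-target antibody, processing and far-red secondary.

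Identify puncta from GFP fluorescence. In both the GFP and antibody channels, calculate E = (P − B)/(N − B), where P is punctum intensity, N is nearby nucleoplasmic intensity and B is background. Verify that diffuse or cytoplasmic fusion stains in those cells, showing that the construct is recognised. Sample low expressers too, and choose separate exposures for endogenous protein.

When antibody enrichment follows GFP in the bodies of interest, the original images support "no detectable enrichment". When GFP is enriched and the antibody is not, the assay is blind and endogenous recruitment is undetermined. When the fusion fails to enter the bodies, the antibody is still unvalidated there.

For a blind assay, change the fixation, permeabilisation or antibody and repeat the control, or tag the endogenous gene. These remedies are untested for this failure, which rests on limited qualitative evidence and has no established cause or frequency. Finally, an overexpressed, shortened fusion measures detectability only. Its arrival in a body demonstrates neither native recruitment nor binding to the marker.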